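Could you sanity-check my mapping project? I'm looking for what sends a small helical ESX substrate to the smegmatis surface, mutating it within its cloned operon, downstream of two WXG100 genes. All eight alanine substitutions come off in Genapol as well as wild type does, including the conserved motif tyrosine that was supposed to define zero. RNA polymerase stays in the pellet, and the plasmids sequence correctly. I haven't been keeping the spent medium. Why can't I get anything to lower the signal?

Most likely, your zero isn't a zero. A motif mutation can stop release into the medium without lowering the Genapol signal, so you may be discarding your phenotype. Alternatively, a small helical protein can leak while bulky RNA polymerase stays behind, a saturated surface pool could hide differences, or a WXG100 partner could supply the export signal.

Pause the scan and delete both WXG100 genes from the plasmid, preserving the promoter and substrate's ribosome-binding site. This can remove both signals, though it may not for your protein. Compare wild type, tyrosine mutant and deletion across whole cells, pellet, extract and TCA-precipitated filtrate, loading equal culture equivalents. Grow without Tween, and include a similarly sized cytosolic protein.

If the deletion leaves substrate only in the cells, that's your zero, and the partners' motifs are your next targets. If only the filtrate distinguishes the tyrosine mutant, score release separately. If the deletion still extracts, chromosomal esx copies may be compensating, so try a host lacking the relevant EccC. If the cytosolic control extracts, or your substrate still does without EccC, reduce expression, detergent and contact time, or switch to intact-cell proteinase K digestion.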